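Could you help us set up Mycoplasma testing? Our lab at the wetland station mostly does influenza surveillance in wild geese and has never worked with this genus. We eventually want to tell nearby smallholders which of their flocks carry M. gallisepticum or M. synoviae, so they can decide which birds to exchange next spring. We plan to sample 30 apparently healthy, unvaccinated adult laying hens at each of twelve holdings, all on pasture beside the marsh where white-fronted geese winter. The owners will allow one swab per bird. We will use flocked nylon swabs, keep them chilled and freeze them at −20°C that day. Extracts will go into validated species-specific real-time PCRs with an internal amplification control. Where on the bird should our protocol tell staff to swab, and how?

The usual sites are the trachea and the choanal cleft, the slit in the roof of the mouth. The question is whether either remains adequate in healthy adults, whose immune responses may have reduced an old infection to low numbers.

Immunity lowers shedding, but both species commonly persist in the upper airway, so it gives no reason to look elsewhere. Cloacal swabbing is familiar from goose influenza work, and these mycoplasmas can reach the oviduct, but cloacal detection is less dependable. Although M. synoviae can infect joints, healthy carriers harbour it in the respiratory tract.

The trachea offers cleaner material, but entering it is harder on the hen, and hesitant sampling may collect little. The cleft is accessible and receives nasal drainage. Feed and soil there could inhibit PCR, but the internal control should reveal that. Freezing may reduce viability, which does not matter for DNA detection.

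Sparse carriage remains a risk. If 10% of a large flock would test positive, the chance of missing them all is 0.9³⁰, or about 4%. At 5%, it is 0.95³⁰, or about 21%.

The protocol should therefore specify the choanal cleft. One person holds the hen upright while another opens the beak, inserts a fine flocked swab into the cleft, and gently rotates it along the slit for about five seconds, avoiding the tongue and feed. The swab then goes into its own labelled tube for chilling and freezing as planned.

This is very likely to identify flocks with established infection, though less certain to catch recent introductions. Because exchanges could spread a missed infection, negatives should be reported as “not detected” and those flocks retested shortly before birds move. Staff should also change protective clothing and disinfect boots after marsh work and between holdings, since they could carry mycoplasmas or influenza.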